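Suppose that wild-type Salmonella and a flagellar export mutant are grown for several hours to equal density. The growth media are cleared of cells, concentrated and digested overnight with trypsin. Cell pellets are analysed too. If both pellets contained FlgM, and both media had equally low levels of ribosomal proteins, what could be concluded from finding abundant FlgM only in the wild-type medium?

The inference rests on a protein being present in one supernatant and missing from another. Such a contrast is unsafe when the procedure applied to one sample can itself alter release or recovery. Brief shaving of washed cells is an example: FlgM may be detected only with trypsin, for reasons still unresolved, without being a surface protein.

That difficulty requires the protease to be present in one sample before the cells are removed. Here it is added afterwards, to both. Moreover, secreted proteins accumulate over hours of growth, so concentrated medium is a suitable place to look for them.

The ordinary reading therefore stands. The pellets show that both strains make FlgM, and the ribosomal proteins argue against unequal lysis. Conclude that FlgM is released into the medium, and that its release depends on functional flagellar export.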